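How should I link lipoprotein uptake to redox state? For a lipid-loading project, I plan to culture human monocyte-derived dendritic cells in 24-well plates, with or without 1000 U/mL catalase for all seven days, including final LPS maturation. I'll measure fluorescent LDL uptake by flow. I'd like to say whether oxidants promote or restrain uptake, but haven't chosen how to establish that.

Start with the fact that you're draining a cellular product from the surroundings for days. The producer can respond on that timescale, so knowing what you removed doesn't tell you what remains inside. Your treated cells will probably take up more LDL, perhaps up to twice as much. Calling them oxidant-depleted would lead you to say that oxidants restrain uptake, which may be backwards.

Although the evidence is thin, this treatment raises the intracellular oxidant signal by more than half while cutting medium H₂O₂ by about a third. Increased production is the likely explanation, but is unproven.

Measure both compartments in each culture, using Amplex UltraRed with peroxidase for the supernatant and CellROX for the cells. Include a first-day sample, since uptake can change that early. Then grow cells with and without catalase, each with vehicle or MitoQ, starting near 20 nM and checking that it dims CellROX without killing them. If the extra uptake depends on increased internal oxidants, MitoQ should bring it back towards the control level.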